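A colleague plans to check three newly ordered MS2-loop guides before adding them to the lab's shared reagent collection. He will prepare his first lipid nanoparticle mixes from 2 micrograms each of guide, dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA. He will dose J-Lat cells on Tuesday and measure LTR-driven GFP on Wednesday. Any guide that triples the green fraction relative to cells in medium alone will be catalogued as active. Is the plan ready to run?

Mixing equal masses and comparing with medium alone can put an inactive guide in the catalogue, because excess MPH can trigger the J-Lat reporter without help from a targeting guide.

He should keep the 2 micrograms of guide but use 1.6 micrograms of dCas9-VP64 mRNA and 12.5 ng of MPH mRNA. He also needs a fourth, equally dosed mix that differs only in carrying a scrambled MS2-loop guide. If this exceeds medium alone, MPH is the first thing to reduce. Only guides that clearly surpass the scrambled mix should enter the collection.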